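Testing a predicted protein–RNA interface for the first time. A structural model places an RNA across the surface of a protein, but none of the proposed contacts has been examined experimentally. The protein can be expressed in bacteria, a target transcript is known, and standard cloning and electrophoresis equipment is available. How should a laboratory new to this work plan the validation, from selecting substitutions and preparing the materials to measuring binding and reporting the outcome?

Compare purified wild type with a small mutant panel by electrophoretic mobility shift assay, establishing wild-type binding first.

1. Choose four to six conserved, exposed residues in confidently modelled contacts, favouring aromatics, arginines and lysines. Make single alanine substitutions, one multiple charge reversal, and a comparable control substitution on a distant surface.
2. Sequence every construct and purify the proteins identically, including a 1 M NaCl wash to remove bacterial RNA. An A260/A280 near 0.6 indicates clean protein.
3. Check folding by thermal shift, circular dichroism or size exclusion, since misfolding also abolishes binding.
4. Order a fluorescently labelled RNA of 20 to 40 nucleotides covering the predicted site, plus unlabelled and scrambled competitors. If the site is uncertain, test overlapping transcript fragments first.
5. Incubate about 5 nM RNA (less if Kd is near or below this, since saturation hides differences) with 1 nM to 10 µM protein for 30 minutes in RNase-free buffer containing 100 to 150 mM salt. Run a cold 6% native gel in 0.5× TBE. If complexes smear, try fluorescence polarization or filter binding.
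6. Fit three independent titrations, and report apparent Kd values with uncertainties, gels and folding data. Give lower limits for Kd where binding doesn't saturate, and include unchanged mutants.

Severalfold weakening in folded interface mutants, with an unaffected control, supports the binding surface, although proving individual contacts requires crosslinking or a structure. In a long interface, losing one peripheral backbone contact may barely weaken binding because many others remain. This varies between proteins, so check by combining neighbouring substitutions before rejecting the model.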